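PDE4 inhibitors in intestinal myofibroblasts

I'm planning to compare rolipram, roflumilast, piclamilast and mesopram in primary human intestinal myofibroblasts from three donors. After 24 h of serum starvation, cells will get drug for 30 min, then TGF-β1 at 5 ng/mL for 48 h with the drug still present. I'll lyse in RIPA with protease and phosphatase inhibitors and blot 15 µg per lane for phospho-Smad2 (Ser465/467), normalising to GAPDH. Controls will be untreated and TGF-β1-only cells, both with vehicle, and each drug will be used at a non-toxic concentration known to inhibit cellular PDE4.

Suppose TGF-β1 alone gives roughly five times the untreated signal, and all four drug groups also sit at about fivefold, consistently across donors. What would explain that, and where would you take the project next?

Smad2 is phosphorylated at Ser465/467 directly by the TGF-β type I receptor, ALK5. The signal often peaks within an hour or so, which raises the question of whether 48 h is too late. That would matter if it had returned to baseline, but a fivefold increase leaves plenty of room to see inhibition. Because Smad2 is continually dephosphorylated, this signal reflects ongoing receptor activity, and a lasting block would lower it. A brief change in the early peak would not alter that conclusion.

PDE4 inhibitors raise cAMP, which need not affect this step. PKA and Epac can act further along, through CREB competing with Smads for CBP/p300, or through parallel ERK and RhoA signalling.

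The best explanation is therefore that PDE4 inhibition leaves sustained Smad2 phosphorylation intact, and any antifibrotic action probably lies downstream or in parallel. I would next measure collagen I and α-smooth muscle actin alongside a Smad-responsive reporter, then use PKA inhibition and an Epac-selective agonist to identify which cAMP branch carries any suppression.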